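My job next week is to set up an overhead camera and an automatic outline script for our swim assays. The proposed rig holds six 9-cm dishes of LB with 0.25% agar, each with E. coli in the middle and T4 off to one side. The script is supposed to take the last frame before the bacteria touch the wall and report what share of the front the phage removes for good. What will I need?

That last frame could make me label a temporary gap as permanent loss. These sectors typically seal up, leaving just a thread of infection advancing with the bacteria, and sealing can take around 30 hours. No camera can record that once the front has hit the wall.

I need more travel distance, a range of phage doses and a phage-free control. My script should track width over time and flag anything still changing at the edge as unresolved. I will build the rig around corner-inoculated 24-cm plates and record for 48 hours.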